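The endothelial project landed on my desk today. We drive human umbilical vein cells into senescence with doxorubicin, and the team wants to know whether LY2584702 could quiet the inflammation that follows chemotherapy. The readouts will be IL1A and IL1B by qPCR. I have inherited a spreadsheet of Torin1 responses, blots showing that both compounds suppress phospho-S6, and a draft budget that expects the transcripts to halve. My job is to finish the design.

The expected halving matters more than anything else here, and I cannot support it. In fibroblasts undergoing RAS-induced senescence, LY2584702 shuts down S6 phosphorylation yet trims IL1A and IL1B only slightly. Knocking down S6K1 or S6K2 does the reverse, lowering cytokines while hardly touching phospho-S6. Matching blots therefore do not promise matching transcripts. Torin1 also blocks 4EBP1 phosphorylation, which might explain its advantage, although the mechanism is unsettled. All this rests on one inhibitor in one fibroblast model, so I must check it in our cells.

First, I will look for data on this compound and these transcripts. Failing that, I will budget for a 20% drop, label it as my assumption, and note that there may be no detectable change.

Second, I will convert the fractional reduction r to cycles with δ = −log2(1 − r). That gives 0.32 cycles, against a full cycle in the draft.

Third, I will divide each independent pilot induction between vehicle and drug, and estimate the standard deviation s of the paired ΔCt differences.

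Fourth, I will calculate 9.5(s/δ)² + 3 pairs, which gives about 80% power at two-sided α = 0.025 for each gene. Without pairing, I need 19(σ/δ)² + 2 per group, with σ the within-group standard deviation. At σ = 0.5, that is about 48 per group, where a halving would need seven. If we cannot afford the number, I will aim to exclude a large effect with a confidence interval.

Fifth, I will add combined S6K1/2 knockdown and 25 nM Torin1 as positive controls, start LY2584702 at 2 µM, and refresh both compounds every two days.

Finally, I will verify that LY2584702 lowers phospho-S6, spares phospho-4EBP1 and leaves the cells arrested. If those checks and the controls work, I can believe a small response, though I cannot conclude that these cells make cytokines independently of S6K.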